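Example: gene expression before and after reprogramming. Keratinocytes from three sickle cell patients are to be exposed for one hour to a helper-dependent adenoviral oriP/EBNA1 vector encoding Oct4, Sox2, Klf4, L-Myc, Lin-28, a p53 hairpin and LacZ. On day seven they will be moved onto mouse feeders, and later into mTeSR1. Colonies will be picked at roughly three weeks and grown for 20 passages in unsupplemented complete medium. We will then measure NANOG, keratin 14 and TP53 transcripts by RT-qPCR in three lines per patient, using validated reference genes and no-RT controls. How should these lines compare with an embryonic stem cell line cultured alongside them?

The main consideration is whether the vector would still be present. An oriP/EBNA1 episome replicates in human cells, and continued expression could hold TP53 down through the hairpin or prop up incompletely reprogrammed cells. However, these episomes replicate and segregate imperfectly, and without selection they are typically lost at several percent or more per division. Three weeks of reprogramming and 20 passages amount to roughly 60 to 100 divisions, with nothing in the medium selecting for retention. Reduced p53 could favour carriers, but vector silencing works against that advantage, and established pluripotent cells no longer need the transgenes. Integration of helper-dependent adenoviral DNA is rare. An exceptional line is possible, and vector PCR would identify it, but persistence is unlikely to shape the results across nine lines.

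Residual keratinocyte character is a smaller concern. Epigenetic memory can be detectable in early passages, but prolonged growth in mTeSR1 should leave little keratin 14 expression and dilute out both unreprogrammed keratinocytes and mouse feeders. NANOG is not encoded by the vector, so its transcript reports activation of the cells' own pluripotency programme. The sickle mutation has no expected bearing on these three genes.

The lines should therefore closely resemble the embryonic stem cells. NANOG should be high and far above the level in the starting keratinocytes, keratin 14 should be very low or undetectable, and TP53 should be in the embryonic stem cell range, without lasting knockdown. Differences of roughly twofold between lines would be ordinary clonal variation.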